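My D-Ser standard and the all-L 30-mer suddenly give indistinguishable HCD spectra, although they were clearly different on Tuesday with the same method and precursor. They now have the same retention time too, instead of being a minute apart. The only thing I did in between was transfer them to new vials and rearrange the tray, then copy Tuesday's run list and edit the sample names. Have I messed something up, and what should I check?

Most likely you injected the same peptide twice, since both retention time and spectrum now match. Renaming samples in a copied run list leaves the old vial positions in place.

1. Compare the positions in the injection log with the actual tray, then correct them and rerun.
2. If those are right, you may have filled both vials from one stock. Make fresh aliquots from the originals, using separate tips, and run them with a blank between.
3. If they still match, inject a 1:1 mixture of the originals. A single peak then suggests lost separation or a stock mix-up, so check the column, mobile phases and loaded method.

Tuesday's retention times should tell you which peptide you ran twice. Flag today's files so they aren't used as references.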